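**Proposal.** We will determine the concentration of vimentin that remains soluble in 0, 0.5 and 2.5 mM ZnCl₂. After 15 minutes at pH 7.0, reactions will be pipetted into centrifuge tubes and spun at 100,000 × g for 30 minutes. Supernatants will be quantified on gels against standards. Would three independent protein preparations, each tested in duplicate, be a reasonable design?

**Review.** I considered whether the transfer could selectively leave material behind, because replication cannot correct a consistent loss. Zinc makes large vimentin bundles that are evident on unwashed slides but largely missing from electron microscopy grids, probably through losses in handling. Some could well stay in a tube or tip here.

Such a loss matters only if the missing material belongs to the quantity being reported. You want the supernatant concentration, and any bundle stranded in a tip would have been spun out anyway. The answer is the same in either case.

The design is reasonable as written. Test every zinc level with each preparation, average the duplicates, and treat the three preparations as your replicates.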